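Living things bring their past into a test, however uniform I make it. Some bacterial shape mutants look normal after overnight culture but deformed during active growth. Overnight inocula can then conceal a gut colonization defect, possibly because the cells meet bile before changing state.

Seeds stored warm and dry for months can germinate fully, yet give poorer RNA integrity scores than dormant seeds, probably through storage damage. Soaking both lots identically doesn't close the gap. In each case, healthy-looking material still bears its history.

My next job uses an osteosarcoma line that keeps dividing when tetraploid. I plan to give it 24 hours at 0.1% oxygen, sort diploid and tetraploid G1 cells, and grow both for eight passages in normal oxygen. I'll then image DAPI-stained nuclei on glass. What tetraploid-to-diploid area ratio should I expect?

My baseline is chosen by its appearance on one day, though earlier conditions can go on acting. Hypoxia corresponds to warm storage, and a diploid reading to the mutant's reassuring shape.

Doubled volume would give about 1.6, and analogy alone can't correct that figure. But in one Ewing sarcoma line, exposed diploids develop enlarged nuclei over six to ten passages, possibly through failed cytokinesis, while never-hypoxic diploids don't. So I suspect a ratio nearer one, which would hide the enlargement.

Sorting won't undo the exposure. I'll sort unexposed cultures too, and use their passage-matched diploids as my reference. To see whether this line drifts, I'll measure every fraction after sorting, midway and at passage eight, confirming ploidy by DNA cytometry.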